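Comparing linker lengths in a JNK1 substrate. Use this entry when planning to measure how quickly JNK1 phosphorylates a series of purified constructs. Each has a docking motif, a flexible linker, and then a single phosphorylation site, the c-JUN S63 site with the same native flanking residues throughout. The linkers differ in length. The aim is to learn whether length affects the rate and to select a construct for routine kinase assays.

Treat this as an ordinary comparison of rates against linker length. Distance can mislead when different sites are compared, because each brings its own acceptor and flanks. In purified c-JUN, that local sequence outweighs distance downstream of the docking motif. Labs differ on how the two balance, so multisite designs need a check with swapped segments. In this series, the site and its flanks never change, so they cannot account for a difference in rate.

1. Confirm the purity, integrity and concentration of every construct. Degraded or aggregated protein can look like a slow substrate.
2. Use one batch of active JNK1, with the same buffer, temperature, ATP and substrate concentrations throughout. This leaves the linker as the variable being tested.
3. Include a reaction without kinase and a fully phosphorylated standard for each construct. These define zero and complete conversion.
4. Start the reactions and quench at least five samples before about a tenth of the substrate is consumed. Late samples hide differences as the reactions approach completion.
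5. Measure product with a validated phosphosite antibody in its linear range, and fit product concentration against time. The slope is the initial rate, which you divide by the kinase concentration.
6. Repeat with independent preparations, varying the order in which you run them. This keeps a gradual loss of kinase activity from resembling a length effect.
7. Plot rate against linker length with its uncertainty. Do not force a steady decline, since the curve may be flat or have an optimum.

Attribute reproducible differences to the linker, with no segment swap needed. Select the construct whose rate suits the assay, or, if the rates are indistinguishable, take the one that is easiest to purify.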